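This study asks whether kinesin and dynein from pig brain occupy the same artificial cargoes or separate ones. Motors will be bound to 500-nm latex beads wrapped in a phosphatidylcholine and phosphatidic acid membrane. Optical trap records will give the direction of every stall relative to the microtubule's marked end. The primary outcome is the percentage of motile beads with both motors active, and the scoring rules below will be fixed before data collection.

Every bead that initially pulls one way will be reoriented and measured again. A run of matching stalls identifies only the team working at that contact, so pooling stalls would give a confident underestimate of the primary outcome.

Between measurements, the operator will withdraw the bead from the microtubule and glass, interrupt the trap to allow free tumbling, and return the visually tracked bead to its original microtubule. Each active placement will contribute one trial.

We will first compare the proportion reversing at the second placement with two predictions. Separate cargoes predict zero. Universally shared cargoes predict 2p(1−p), where p is estimated as the plus-directed proportion of one-way initial placements.

Individual beads will count as shared after unambiguous stalls toward each end. A single-motor call will require n concordant placements, with pⁿ + (1−p)ⁿ < 0.05, which means nine if p is 0.3. Beads lost sooner will be reported as unresolved, with their observed direction.

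Both formulas assume comparable beads and independent placements. We will therefore also check whether ciliobrevin shifts motion plus-ward without reducing the motile fraction, as shared cargoes predict.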